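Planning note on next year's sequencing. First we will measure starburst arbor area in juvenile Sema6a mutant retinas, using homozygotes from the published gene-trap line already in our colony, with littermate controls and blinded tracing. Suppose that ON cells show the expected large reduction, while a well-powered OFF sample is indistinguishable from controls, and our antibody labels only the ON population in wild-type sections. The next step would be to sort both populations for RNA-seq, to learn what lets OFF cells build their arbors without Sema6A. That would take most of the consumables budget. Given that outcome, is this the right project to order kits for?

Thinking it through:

What would that outcome show? It would show that OFF arbors reach normal size in this gene-trap line. The sequencing assumes something stronger, that they do so without Sema6A. Could noise or bias hide a defect? I doubt it, with good power, littermates and blinded tracing.

So how much Sema6A might remain? A gene trap intercepts splicing and generally leaves the coding exons in place. Some transcripts can skip it, and that fraction can vary by cell type. I don't know the leak in these retinas. Suppose it is five percent. If ON cells need half the normal supply and OFF cells need only a few percent, I get exactly your result. A strong ON phenotype therefore doesn't prove complete loss.

Doesn't the antibody exclude a role in OFF cells? No. Cells making a tenth of the ON level could sit within background staining. Sema6A is also a surface ligand, so neighbors could supply it. Ganglion cells express it too. Neither observation rules out a small amount doing real work.

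Would RNA-seq settle this anyway? It might reveal low expression or transcripts that skip the trap. It couldn't tell me whether they matter. I would get a list of ON and OFF differences, with no assurance that the independence I wanted to explain exists. That is a poor return on most of a year's consumables. Tracing another genotype costs breeding time but far fewer reagents.

How sure am I? I can't say that OFF cells need Sema6A. I am fairly confident that this outcome leaves the possibility open.

I would not order the kits yet. First measure OFF arbors in a verified germline deletion null, at the same age and with the same blinding. If they shrink, the project's premise is gone. If they stay normal, sequencing becomes a defensible next step.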